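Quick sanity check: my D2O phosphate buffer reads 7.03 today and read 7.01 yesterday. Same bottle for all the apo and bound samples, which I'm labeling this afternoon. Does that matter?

No, that's fine. A difference of 0.02 is within normal day-to-day variation for a pH meter. Even if it were real, it would change intrinsic exchange rates by only about 5%, and your apo and bound samples would experience it equally because they share the bottle.

Go ahead without adjusting it. Keep the bottle capped, let it reach labeling temperature, and record 7.03 as the uncorrected meter reading (about pD 7.43 with the conventional correction).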